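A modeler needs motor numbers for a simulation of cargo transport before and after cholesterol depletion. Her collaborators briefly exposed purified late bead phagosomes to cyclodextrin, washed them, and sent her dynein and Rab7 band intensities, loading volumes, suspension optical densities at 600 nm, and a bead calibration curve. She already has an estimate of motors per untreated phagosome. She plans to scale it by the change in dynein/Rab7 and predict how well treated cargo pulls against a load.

A quick calculation could give the simulated cargo twice its real motor count and predict stronger pulling where transport actually weakens.

To see why, let a lane contain n phagosomes, each carrying d dyneins and r Rab7 molecules. With linear detection, the bands are D = a × n × d and R = b × n × r, where a and b are detection constants. Using primes for treated samples gives

(D′/R′)/(D/R) = (d′/d)/(r′/r).

This equals the motor change only if r′ = r. Cholesterol extraction can halve Rab7, as it does flotillin, without releasing dynein, so the expression becomes 2.

She should eliminate n independently. Converting optical density to bead concentration and multiplying by the suspension volume loaded gives n, and then

d′ = d × (D′/n′)/(D/n).

Expect d′ to be close to d, but calculate it, since retention results vary among laboratories.

The retained dynein also becomes less clustered, so the model should let cooperation fall independently of motor number. These data cannot say whether dispersal or Rab7 loss impairs pulling.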